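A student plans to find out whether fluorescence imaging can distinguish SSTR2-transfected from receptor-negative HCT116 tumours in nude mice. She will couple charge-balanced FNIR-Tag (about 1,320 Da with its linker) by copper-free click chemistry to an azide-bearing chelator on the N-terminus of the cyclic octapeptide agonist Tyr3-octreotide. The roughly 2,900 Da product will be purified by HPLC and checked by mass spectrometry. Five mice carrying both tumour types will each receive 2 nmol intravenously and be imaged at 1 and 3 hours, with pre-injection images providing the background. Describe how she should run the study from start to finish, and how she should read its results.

Let's put the amounts on the board. Two nanomoles is about 6 µg, and spread through roughly 5 mL of extracellular fluid it starts near 400 nM. A hydrophilic 2,900 Da peptide is filtered by the kidneys, probably with a half-life of tens of minutes, while agonist-bound SSTR2 internalises within minutes to tens of minutes. We therefore have time to load the tumour, and most free probe should be gone by three hours.

Could a dye as large as the peptide spoil binding? The receptor recognises the Phe/Tyr-D-Trp-Lys-Thr turn within the ring, while the N-terminus tolerates bulky chelators. Charge balance also limits nonspecific sticking. Starting from low-nanomolar affinity, even a tenfold loss leaves our early concentrations well above the dissociation constant. We would need something nearer a hundredfold loss to threaten the result, which is unlikely at this attachment site.

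Could we saturate the receptors? A rough hundred thousand to a million receptors per cell gives tens to hundreds of picomoles in a small tumour, against perhaps tens of picomoles delivered. Partial saturation is possible, but it would cap an already detectable signal without erasing the difference between tumours.

She should go ahead, confirming purity and mass, measuring the dose by absorbance, and checking uptake in both cell lines with and without excess octreotide. She then grows size-matched tumours on opposite sides, away from the bright kidneys, and takes pre-injection, one-hour and three-hour images with identical settings. After subtracting baseline, she compares positive with negative tumour within each mouse and finishes by imaging excised tumours and organs. We expect the transfected tumour to be clearly brighter, probably with better contrast at three hours, alongside strong kidney and bladder signal. The negative tumour measures perfusion and passive retention, so a consistent excess over it indicates SSTR2 targeting.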